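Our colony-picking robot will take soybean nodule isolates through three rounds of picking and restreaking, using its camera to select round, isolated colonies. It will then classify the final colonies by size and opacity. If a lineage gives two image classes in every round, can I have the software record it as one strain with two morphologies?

Have it flag those lineages as suspected mixtures. A camera sees a colony's outline and cannot tell how many cells founded it. Two different bacteria from soybean nodules can stay together through successive picks, and even through a plant. Automating the transfer leaves that problem in place.

Add a dispersal step off the robot. Test dilute sodium deoxycholate solutions in buffer and use one that both classes survive, or you may simply kill one and think the culture clean. Restreak a bit of a colony as a control, then vortex the rest for five minutes on the highest setting, split between detergent and plain buffer. The detergent version has a record of working, but whether vortexing alone would match it is an open question.

Dilution-plate and image after at least a week. Let the robot replate several colonies per class, and fingerprint them by BOX-PCR. Keep lineages that still split marked as unresolved. Assign separate strain records when the classes breed true and their fingerprints consistently differ.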